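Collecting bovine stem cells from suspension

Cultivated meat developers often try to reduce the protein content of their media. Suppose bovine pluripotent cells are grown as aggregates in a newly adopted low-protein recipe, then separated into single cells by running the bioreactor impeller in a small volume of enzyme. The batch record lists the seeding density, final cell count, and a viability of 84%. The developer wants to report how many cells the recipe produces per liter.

The final count reflects both growth and survival of the harvest. After a medium change, stirred digestion can destroy roughly one-third to two-thirds of the cells, and viability describes only those left to count. Evidence comes from one human line, so check bovine cultures directly. Sample the fully suspended culture beforehand and digest that portion in a stationary tube for an equal time. Calculate recovery as total cells harvested / (sample-derived cells per mL of culture × remaining culture volume). If recovery falls well below that of the previous recipe, suspect shear before blaming growth or enzyme exposure.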